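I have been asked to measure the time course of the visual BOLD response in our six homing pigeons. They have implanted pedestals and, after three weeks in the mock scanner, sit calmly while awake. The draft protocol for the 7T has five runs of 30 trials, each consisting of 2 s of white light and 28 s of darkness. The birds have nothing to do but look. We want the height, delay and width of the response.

That is 75 minutes, mostly dark, for very relaxed birds. They will doze, and I would be averaging in lights they barely saw. Dropping those trials might leave too few, so I need to make every light worth staying awake for.

I will get approval to withhold water overnight, returning it after scanning. During each light, one pump will present 0.2 ml at the beak tip and another will remove it 1 s later. No response is required.

Will drinking blur the images? With the pedestal clamped and the lower jaw free, head motion should be negligible. Reward activity concerns me more, but I can manage it by logging the jaw with a piezoelectric sensor, minus a nearby reference, and analyzing only the entopallium.

Run one will locate that region. I will detrend the others, convert trials to percent change from the preceding 2 s, and average, expecting roughly 1% near 5 s.

I must call this a response to light plus water. The benefit of the sip rests on practical observation, so I will watch the eyes in pilot runs with and without it.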